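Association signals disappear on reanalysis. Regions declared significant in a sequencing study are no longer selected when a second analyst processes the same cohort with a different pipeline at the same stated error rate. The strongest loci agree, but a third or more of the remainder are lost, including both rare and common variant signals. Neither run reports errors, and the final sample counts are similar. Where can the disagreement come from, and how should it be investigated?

Most likely, small pipeline differences are moving borderline signals across the threshold, which would explain why the strongest loci survive. With both rare and common signals affected, first suspect phenotype transformation, covariates, relatedness adjustment or the multiple-testing procedure. A 5% false discovery rate is much more permissive than a 5% family-wise rate. Next come variant filters, genome build, annotation and region definitions. Random steps, such as knockoffs or permutations, can also change selections by themselves.

Start by plotting the two runs' log p-values against each other for matched regions. If they agree but selections differ, examine the thresholding. A systematic shift suggests the model or phenotype, so compare QQ plots, while isolated outliers suggest different variants or carriers. If either pipeline is stochastic, rerun it with about ten seeds to see whether it disagrees with itself just as much.

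Then compare actual sample IDs, since similar counts can hide different people. For ten or so lost regions, give both pipelines identical genotypes, phenotypes and covariates, and restore each pipeline's own inputs one at a time until the difference appears.

Correct any errors and choose settings on their merits, regardless of hit count, then fix versions and seeds. If randomness dominates, use more permutations or multiple knockoffs. If both pipelines are defensible, keep the prespecified one as primary and flag the discordant regions for replication.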